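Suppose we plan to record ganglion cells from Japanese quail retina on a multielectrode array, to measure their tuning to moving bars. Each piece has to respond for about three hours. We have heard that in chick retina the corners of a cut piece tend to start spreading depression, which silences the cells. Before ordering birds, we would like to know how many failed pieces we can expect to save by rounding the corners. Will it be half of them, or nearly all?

Most people would first snip the corners off their usual square, carry it over in forceps as before, and budget for no further losses. But you cannot put a fraction on that, because rounding alone has not been shown to improve recordings.

Bench experience in young chick retina is that corners tend to start these waves. A wave moves a few millimetres per minute, so it can suppress a small piece within a minute or two. The shape may be responsible, or the injury that corners receive during cutting and handling. We do know that minor injury triggers waves in bird retina, so take the whole gentle preparation along with the rounding. A good chick piece made this way responds for hours, although handling, magnesium, region or laboratory could share the credit.

Here is how it goes. Work under infrared light in oxygenated Ringer, with 0.4 mM MgSO4 added to the base 2 mM. Halve the eye and remove the vitreous. Cut a central dorsal slab about 4 × 4 mm, avoiding the pecten, optic disc and area centralis. Flatten it ganglion-cell-side down on filter paper, and blot briefly from below. Peel away the sclera, choroid and pigment epithelium, then resubmerge and free the retina.

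Now comes the part that needs your best attention. Cut a fold-free piece 2–3 mm across, round every corner, and sketch its orientation instead of notching it. Carry it on a spoon, and trim off any forceps damage in the chamber. Brush it onto the array ganglion-cell-side down, wick off the fluid, and add Ringer as soon as it meets air. Allow about 30 minutes for attachment, and perfuse with normal Ringer at 37 °C.

For quail, assume similar fragility and check, by watching for an advancing milky front and repeating a test flash. Use the whole preparation on your first few birds, and size the main order by how many pieces stay responsive.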